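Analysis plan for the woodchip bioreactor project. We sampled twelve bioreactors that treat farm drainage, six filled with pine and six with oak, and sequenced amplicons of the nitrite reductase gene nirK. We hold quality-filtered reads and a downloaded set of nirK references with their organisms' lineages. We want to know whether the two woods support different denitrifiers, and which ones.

The reference labels will be rebuilt before any OTU is named. Because nirK has moved between lineages, close sequences can belong to different phyla. A naive Bayesian classifier trained on plain lineages splits its bootstrap votes among them and often stops at Bacteria.

1. We will assign each reference gene copy to a clade on a protein tree, using published clades where available and marking doubtful placements as unassigned. Environmental clones within clades will stay, with missing ranks padded.
2. Every rank will carry its clade, as in `CladeI_Bacteria;CladeI_Phylum;CladeI_Class;` and onward to genus. Votes can then collect on a clade despite an uncertain phylum.
3. Reads will be clustered with OptiClust at 97%, since greedy clustering can merge distinct variants and blur the wood effect.
4. Representatives will go through classify.seqs at an initial bootstrap cutoff of 50, and we will report the clade and deepest supported taxon.
5. PERMANOVA will use the full table across ten rarefactions.

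More names need not mean correct names, so held-out references will be used to measure errors and set the final cutoff.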